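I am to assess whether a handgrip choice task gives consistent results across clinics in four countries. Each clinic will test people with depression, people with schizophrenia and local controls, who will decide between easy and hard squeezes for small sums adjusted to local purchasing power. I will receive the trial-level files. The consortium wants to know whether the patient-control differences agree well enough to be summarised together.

Most people would start by plotting each clinic's difference in mean hard choices. That would leave me unable to tell a broad shift among patients from a different number of people who choose hard without exception. In some grip samples, such people are roughly three times as prevalent in either diagnosis as in controls, and in depression they inflate apparent willingness at low reward. This does not turn up in every lab, which is good reason to check each clinic separately.

My first table will give their count and percentage by clinic and group. Next I will estimate each clinic's patient-control differences at low reward, at high reward and in the change between them, with confidence intervals. I will then redraw those plots with these participants omitted, keeping the diagnoses apart.

If the clinics converge, the disagreement depends on this subgroup, although that would not make the trimmed figures the correct ones. Any high-reward shortfall found only after trimming stays provisional, as uneven removal of top scorers could produce it.

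I will recommend a single full-sample summary, with counts, if the clinics agree and the subgroup is scarce, balanced and uninfluential. Failing that, the consortium gets clinic-level rates and both analyses.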